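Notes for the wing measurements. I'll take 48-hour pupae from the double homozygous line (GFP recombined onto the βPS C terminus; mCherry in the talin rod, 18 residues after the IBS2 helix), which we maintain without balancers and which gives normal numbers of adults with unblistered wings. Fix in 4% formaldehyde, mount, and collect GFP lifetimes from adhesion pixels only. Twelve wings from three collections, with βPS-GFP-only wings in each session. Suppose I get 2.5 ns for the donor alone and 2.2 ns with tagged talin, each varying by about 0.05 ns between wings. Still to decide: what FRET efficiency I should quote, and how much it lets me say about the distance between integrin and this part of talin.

The efficiency follows from the lifetime ratio: 1 − 2.2/2.5 = 0.12. With twelve wings per group and 0.05 ns scatter, the standard error is roughly one percentage point. The question is whether anything besides transfer separates the groups.

One possibility is that the bulky tags disturb integrin or talin, making the doubly tagged adhesions abnormal. However, both proteins are essential, and wing adhesion is sensitive to their loss. A homozygous stock that needs no balancers and gives normal numbers of unblistered adults has no untagged protein to hide behind. Subtle changes remain possible, but a disruption large enough to invalidate the measurement is unlikely.

Fixation and mountant also affect GFP lifetime, but their effects should largely cancel when both genotypes are prepared alike and imaged in the same sessions. An unmatched background would need to contribute substantially to explain 0.3 ns, which is unlikely in bright adhesion pixels with mCherry emission filtered out.

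What does not cancel is the mixture of donors. Some integrins have no talin nearby, and some mCherry is immature or damaged by fixation. The result could therefore reflect weak transfer from most donors or strong transfer from a minority. Taking a Förster radius of roughly 5.2 nm gives about 7 nm, but only by assuming one separation, complete pairing and freely averaged orientations. If only a third of donors were paired, the same arithmetic would give nearer 5.7 nm.

The figure to quote is an apparent FRET efficiency of 12%, with a standard error of about one point. It supports the conclusion that, in functional adhesions, at least some integrin tails carry their GFP within roughly 10 nm of the mCherry beside IBS2. It does not establish a single distance or direct IBS2 binding, particularly since the tags and linkers themselves span several nanometres.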